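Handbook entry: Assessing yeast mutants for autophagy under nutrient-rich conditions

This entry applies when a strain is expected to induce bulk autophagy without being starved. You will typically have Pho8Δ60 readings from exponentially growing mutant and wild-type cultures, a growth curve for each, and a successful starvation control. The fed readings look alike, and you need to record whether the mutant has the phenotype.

1. Withhold a negative verdict. Proliferation can dilute activated reporter almost to background, even with identical growth curves. Starvation controls barely divide and cannot reveal this.
2. Prepare at least three log-phase cultures per strain at 30 °C, preferably including synthetic medium, where slower growth helps. Sample at OD600 0.3 to establish baselines.
3. **Arrest a portion with 200 mM hydroxyurea**, diluted tenfold from fresh 2 M stock in medium. This is the decisive step, because it allows signal to accumulate. Rapamycin would itself induce autophagy.
4. Retain untreated log-phase and four-hour nitrogen-starved portions as references.
5. Collect 15–20 OD units from the fed portions at four and eight hours to reveal a trend. Monitor OD to verify slowing.
6. Score induction when activity per unit protein increases only in the mutant. An increase in treated wild type signals drug stress.
7. Verify Sch9 Thr737 phosphorylation to exclude TORC1 inhibition, since the procedure has been established with only one Atg13 allele.
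8. Report relative activity, because arrested cells still add mass.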